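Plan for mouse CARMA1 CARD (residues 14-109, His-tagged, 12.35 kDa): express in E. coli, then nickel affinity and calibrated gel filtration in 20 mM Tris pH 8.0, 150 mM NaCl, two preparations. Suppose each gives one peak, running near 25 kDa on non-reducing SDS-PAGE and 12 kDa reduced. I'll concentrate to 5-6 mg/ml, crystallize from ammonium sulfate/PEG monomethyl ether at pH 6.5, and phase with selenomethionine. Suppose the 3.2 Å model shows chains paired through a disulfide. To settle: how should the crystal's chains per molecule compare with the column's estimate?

The telling detail is the non-reducing gel, which comes before any crystallization. A 12.35 kDa chain that runs near 25 kDa, and drops to 12 kDa on reduction, is behaving as two chains joined by a disulfide, with a calculated mass of 24.7 kDa.

An intermolecular disulfide in a structure does raise the question of whether the crystal made it, since packing can hold cysteines together for days while they oxidize. For that to explain this one, the protein would have to enter the drops as a monomer. Here it is already linked in both preparations, before concentration or exposure to precipitant. The purification buffer fits with this, since pH 8.0 without reductant readily allows exposed cysteines to oxidize. Packing is therefore not needed to explain the bond, and the gel independently supports the link modelled at 3.2 Å.

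The column runs in that same non-reducing buffer, so its single peak should be the same covalent dimer. Gel filtration responds to shape as well as mass, and the estimate may miss 24.7 kDa by a few kilodaltons, but the calibration should readily distinguish one chain from two.

The two methods should agree at two chains per molecule. The crystal will show a disulfide-linked homodimer, and the purified CARD should elute at roughly 25 kDa, about twice the mass of a single chain.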